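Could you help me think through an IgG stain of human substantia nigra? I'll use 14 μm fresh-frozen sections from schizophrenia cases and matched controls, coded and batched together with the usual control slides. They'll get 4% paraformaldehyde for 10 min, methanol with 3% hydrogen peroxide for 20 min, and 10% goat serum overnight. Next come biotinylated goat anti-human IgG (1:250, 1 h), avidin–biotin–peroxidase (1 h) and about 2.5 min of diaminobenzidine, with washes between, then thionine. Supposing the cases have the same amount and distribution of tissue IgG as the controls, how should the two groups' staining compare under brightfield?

This method deposits brown product wherever anti-human IgG anchors the peroxidase complex. The methanol and peroxide quench endogenous peroxidase, including that of red cells, and goat serum limits nonspecific binding. Endogenous biotin or sticking of the complex could add a little colour, but your slides lacking the anti-IgG would show it, and it would have to differ by diagnosis to separate groups processed together with the same short development.

The two groups should therefore look alike, apart from ordinary variation between donors. Expect the strongest brown in and around vessels, with fainter parenchymal staining, blue thionine-stained cells and naturally brown-black neuromelanin in the nigral neurons of both groups.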